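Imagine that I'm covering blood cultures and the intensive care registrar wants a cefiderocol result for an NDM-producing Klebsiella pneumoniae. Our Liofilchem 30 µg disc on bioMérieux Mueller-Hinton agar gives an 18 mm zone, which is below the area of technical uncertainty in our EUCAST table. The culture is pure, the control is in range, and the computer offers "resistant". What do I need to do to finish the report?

I'll enter cefiderocol as pending and set up broth microdilution today. Being below the uncertain range doesn't settle this result. For NDM-producing Klebsiella on our discs and agar, about three quarters of such zones belong to isolates that test susceptible by commercial microdilution. Accepting the computer's answer could remove one of this patient's few options. This isolate may still be resistant by both methods, so I can't call it susceptible either.

I need iron-depleted, cation-adjusted Mueller-Hinton broth or a validated kit, with E. coli ATCC 25922 run alongside. I'll inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours. The minimum inhibitory concentration (MIC) is the first well showing only faint haze or a button under 1 mm, unless the kit specifies otherwise. After checking the current breakpoint, I'll report ≤2 mg/L as susceptible and anything higher as resistant.

If we can't run it here, I'll refer the isolate urgently. Now I'll ring the registrar, explain that the result is unresolved, and say when to expect the MIC.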